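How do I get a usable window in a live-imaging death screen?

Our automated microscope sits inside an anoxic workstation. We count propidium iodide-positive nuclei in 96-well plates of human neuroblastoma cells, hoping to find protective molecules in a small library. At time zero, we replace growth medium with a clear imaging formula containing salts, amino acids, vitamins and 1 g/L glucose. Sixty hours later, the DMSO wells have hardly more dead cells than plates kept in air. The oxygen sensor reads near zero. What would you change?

Add 10% fetal calf serum to the imaging formula. Your medium change takes serum away just as hypoxia begins, and that can remove most of the death you want to count. Serum drives protein synthesis, a major use of ATP. Without it, cells apparently economise enough to live on glycolysis. This would affect a dye count just as it affects LDH release, and better optics cannot recover injury that never happened.

1. Keep the cells proliferating in complete medium until exposure. Avoid both starvation and confluence.
2. Make fresh imaging medium with full serum and your usual supplements. Keep glucose at its present level, since more could delay injury. Do not assume a trace of serum will do.
3. Deoxygenate it under 95% N₂/5% CO₂ for roughly 15 hours.
4. Exchange the medium immediately before exposure, adding dye and compound or DMSO.
5. Run a pilot crossing oxygen or no oxygen with serum or no serum. Score it at 24, 48 and 72 hours, and pick a condition where death is well above its normoxic control but short of complete.
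6. Calculate percent death as 100 × positive nuclei/total nuclei. Get totals for every condition, for example by Triton permeabilisation at the end, because growth will differ. If you confirm by LDH, use 100 × (sample − blank)/(maximum − blank), with matching cell-free blanks and separate lysed wells.
7. Put 5 µg/mL cycloheximide on each plate as the protected control.
8. Measure ATP per unit protein on a sister plate at about 12 hours. Don't depend on a caspase-3 reporter, which may stay dark during this injury.
9. Test hits for effects on protein synthesis, since some may simply reduce energy demand.

Take step 5 seriously. The evidence comes from one neuroblastoma line, the mechanism is inferred from inhibitors, and other labs' results vary. In certain glioma and lung cancer lines, less serum means more hypoxic death.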